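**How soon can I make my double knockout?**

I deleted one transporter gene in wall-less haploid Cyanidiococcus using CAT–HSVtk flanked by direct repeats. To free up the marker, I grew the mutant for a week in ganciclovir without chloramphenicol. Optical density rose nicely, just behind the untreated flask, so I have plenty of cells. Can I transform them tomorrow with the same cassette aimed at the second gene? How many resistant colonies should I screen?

Hold off, because most of those cells almost certainly still have the first cassette. They would pass chloramphenicol selection without taking up any new DNA, and screening extra colonies is a poor remedy. Your growth readings are the clue: excision is rare, so effective selection should first kill most of the culture. Although ganciclovir does that in Galdieria, it has little effect on CAT–HSVtk Cyanidiococcus.

Restart in chloramphenicol-free MA with **10 µg/mL 5-fluoro-2′-deoxyuridine (5-FdU)**. Don't substitute 5-fluorouracil or 5-fluoroorotic acid. Include wild type, drug-free flasks of both strains, and a twofold dose series, as the conditions are established for just one background. You want the mutant mostly dead at seven days, with wild type surviving. Leave that flask incubating until recombinants appear, around 21 days from the start.

Next, isolate clones and demonstrate cassette loss using primers both outside and inside it. Check that chloramphenicol stops their growth, since kinase mutants can escape the drug and retain CAT. Expand a clone that passes, and use it for your second knockout.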